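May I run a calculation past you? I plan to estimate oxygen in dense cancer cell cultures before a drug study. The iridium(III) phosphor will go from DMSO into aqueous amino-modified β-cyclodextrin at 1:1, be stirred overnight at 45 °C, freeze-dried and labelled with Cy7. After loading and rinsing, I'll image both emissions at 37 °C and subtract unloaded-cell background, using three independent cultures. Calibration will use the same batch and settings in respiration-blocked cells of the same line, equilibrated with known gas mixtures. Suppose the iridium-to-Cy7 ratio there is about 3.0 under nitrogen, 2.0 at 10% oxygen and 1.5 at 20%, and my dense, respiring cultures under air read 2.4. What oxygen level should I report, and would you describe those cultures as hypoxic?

I'll start by putting the calibration into Stern–Volmer form, since the ratio itself is not linear in oxygen. Dividing the nitrogen ratio by each reading gives 1.5 at 10% and 2.0 at 20%, a straight line with a slope of 0.05 per percent oxygen. The dense cultures give 3.0/2.4 = 1.25, and 0.25/0.05 is 5%.

Could the calibration fail to transfer? The usual dangers are a different probe environment and respiration pulling the calibration cells below the gas value. Using the same batch, line and settings with respiration blocked deals with both. For the true level to be 2%, the ratio would have to be about 2.73, roughly 14% above the reading, and I see no reason for that much bias.

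I also ask whether 5% is believable under air. It is, because a dense layer respiring beneath a few millimetres of still medium can sustain a gradient that large. Moving the dish can temporarily stir oxygen in, so the value applies to settled cultures at that density and medium depth.

I would report about 5% intracellular oxygen as a gas-phase equivalent, roughly 36 to 38 mmHg. I would describe the cultures as oxygen-depleted relative to air, but would not call them hypoxic in the usual biological sense. Five percent is within the range of many normal tissues, while strong hypoxic responses generally appear at about 1 to 2% or below.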